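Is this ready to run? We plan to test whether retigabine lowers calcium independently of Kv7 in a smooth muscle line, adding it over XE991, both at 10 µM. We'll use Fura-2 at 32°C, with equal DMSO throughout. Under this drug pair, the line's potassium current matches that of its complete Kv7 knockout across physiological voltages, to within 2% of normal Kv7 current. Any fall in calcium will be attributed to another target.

Most people would ask about the solvent, but your DMSO never changes.

The weightier matter is that an inhibitor is standing in for the absence of its target. That fails when some activity survives and a stimulant multiplies it. At 10 µM, XE991 can leave roughly half the current through Kv7.5-containing channels, and retigabine can raise that remainder above the starting level, imitating an off-target effect. Labs differ on this, so block has to be checked in the cells concerned.

Your knockout comparison is that check. Rescue needs surviving current, and yours is indistinguishable from having no channels, even with the opener present. Run the experiment as written, and read a clear fall in calcium as evidence that retigabine acts somewhere besides Kv7.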